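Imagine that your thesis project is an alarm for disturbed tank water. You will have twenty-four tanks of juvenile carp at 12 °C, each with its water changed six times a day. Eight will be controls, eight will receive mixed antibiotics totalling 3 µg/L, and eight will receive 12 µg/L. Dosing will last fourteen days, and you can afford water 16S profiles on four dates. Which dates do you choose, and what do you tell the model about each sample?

Check the water against same-day controls before you name any sample disturbed, and try letting that comparison set the label. Choose days 0, 7, 14 and 21.

Here is why. By day 14, expect treatment to explain around 40% of the variation. One week of clean water cuts that to about a third as much, and the tanks become hard to tell apart. At your lower dose, day 7 can be too soon for a clear shift. The dosing schedule calls all of these positive, and if a model learns from positives that resemble controls, you may pay in false alarms.

First, lock away three tanks from each group. With the remaining five per group, bring every sample to the same read depth and compute Bray–Curtis dissimilarities. Take one date and one dose at a time. Are treated tanks further from controls than controls are from one another?

Next, run PERMANOVA, shuffling whole tanks. With ten tanks in a comparison, chance gives an average R² of one over nine, about 0.11. Read your value against that.

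Then look at the taxa that dropped during dosing. Sphaerotilus, for instance, can stay down for two weeks afterwards, so a faded overall difference does not certify recovery.

Now write your rules. Washout water inside the control range, with no lingering depletion, gets "no detectable disturbance". Water with excess distance or depleted taxa gets "recovering". Low-dose day 7 is uncertain. Exposure history goes in a separate field.

Finally, bring out the reserved tanks. Train one model on these labels and another on the schedule, set both to the same day-14 sensitivity, and count their alarms on untreated water. If the new labels give fewer, keep them. Your starting model, meanwhile, should take its positives from confirmed day-14 water alone.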